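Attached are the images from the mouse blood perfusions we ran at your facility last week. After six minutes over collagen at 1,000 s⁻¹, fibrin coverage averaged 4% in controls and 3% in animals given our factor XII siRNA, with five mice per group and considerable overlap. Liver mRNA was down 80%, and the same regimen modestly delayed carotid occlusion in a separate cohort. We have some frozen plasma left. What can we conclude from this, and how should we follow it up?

The result is inconclusive. Controls made so little fibrin that even complete inhibition would be hard to detect with five mice per group. The carotid delay suggests some activity, but 80% mRNA knockdown may leave enough factor XII to sustain clotting.

- Start by measuring factor XII in the frozen plasma by immunoblot or ELISA, adding a clotting activity assay if it is citrated.
- If substantial protein remains, increase the dose or wait longer after dosing.
- Before using more treated mice, get robust control fibrin. Pilot collagen with a little immobilised tissue factor at 1,000 s⁻¹, where fibrin can remain partly FXIIa dependent in human blood, though this varies between labs and may not hold in mice. Alternatively, try 100 to 300 s⁻¹ for 10 to 15 minutes, adding kaolin to the collagen if needed.
- Confirm that an FXIIa inhibitor active in mice suppresses that signal, then size the repeat from the pilot variance, counting each mouse as one replicate.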